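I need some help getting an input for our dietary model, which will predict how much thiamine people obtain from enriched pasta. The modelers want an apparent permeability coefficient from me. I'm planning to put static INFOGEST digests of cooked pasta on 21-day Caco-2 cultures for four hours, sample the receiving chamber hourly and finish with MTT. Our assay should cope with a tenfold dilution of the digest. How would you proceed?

Put the clarified digest through a 3 kDa membrane before making that tenfold dilution. The familiar 10 kDa version reduces monolayer resistance (TEER) inside two to four hours, even though MTT is usually satisfactory. Any resulting leak would raise your coefficient and carry through to the model's predictions.

Spin for an hour at 4,000 × g and 4°C, and compare thiamine going in with thiamine coming out. Follow with 0.22 µm filtration and dilute in serum-free DMEM lacking phenol red. Use the measured concentration in that final solution when calculating permeability.

Do a trial run with pasta and water digests on your own cultures, because experience differs between labs and the tighter filter doesn't rescue every food. Take TEER before dosing, at two hours and at four. Work out the fraction of initial TEER each well retains, and divide by the fraction retained in medium-only wells handled alike. Insist on 80% at both times and on 80% of control viability.

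If the pasta fails, dilute more and repeat, confirming that thiamine remains measurable. Send the modelers a coefficient only from conditions that pass.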